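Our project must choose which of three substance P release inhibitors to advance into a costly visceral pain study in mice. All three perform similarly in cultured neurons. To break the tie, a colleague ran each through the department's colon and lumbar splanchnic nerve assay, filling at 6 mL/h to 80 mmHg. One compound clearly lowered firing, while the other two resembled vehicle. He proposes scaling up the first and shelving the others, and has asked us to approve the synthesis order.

The order should wait, because this ranking may favour the wrong compound. His ramps last only about 100 seconds and evoke firing with no measurable substance P contribution. A selective release inhibitor would be expected to resemble vehicle. The apparent winner may instead be depressing excitability or mechanotransduction, while the two rejected compounds may be doing exactly what we want.

The choice should rest on extended distension to high pressure, where peptide signalling accounts for around a third of the response. We recommend the following work.

1. Allocate separate preparations to vehicle, each candidate and 10 µM aprepitant. Include atropine and nifedipine, both at 10 µM, throughout.
2. Pilot the filling at 1 mL/h, and settle on one rate that reaches 120 mmHg in about 10 minutes.
3. Obtain two consistent 0-40 mmHg reference responses at that rate in every preparation. These mild fills should preserve peptide for the test.
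4. Pretreat, and continue dosing through a single 0-120 mmHg ramp.
5. Compute 100 × (firing − resting firing) / (second reference ramp's peak increase) across the pressure range.
6. Compare each group's curve and area with vehicle, after ruling out changes in compliance.

Rank the candidates only if aprepitant reduces firing, since otherwise nothing shows that substance P was involved. Then set the new results beside his. The best candidate for our mechanism is one that inhibits the long ramp about as much as aprepitant does and spares the short one. A much larger reduction, or activity in both assays, suggests another action. Before paying for synthesis, we could also check that the favourite prevents the modest rise in short-ramp firing that follows a TRPA1 agonist.

This design is not widely validated, it has not been explored for other peptides, and its top pressure exceeds what the colon normally experiences. It can guide our selection, but it cannot promise pain relief in the animal.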